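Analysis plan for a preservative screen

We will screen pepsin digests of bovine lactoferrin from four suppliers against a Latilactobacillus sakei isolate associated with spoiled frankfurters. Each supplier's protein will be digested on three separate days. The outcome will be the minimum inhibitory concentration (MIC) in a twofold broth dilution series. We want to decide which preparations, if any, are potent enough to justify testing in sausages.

Only digests stopped by raising the pH will determine selection. The standard stop of 80 °C for 15 min could cause us to reject every supplier wrongly. In one or more L. sakei strains, heat-stopped digest needs about twenty times the concentration to inhibit growth, a gap of four to five dilution steps.

We will incubate 5% (w/v) lactoferrin for 4 h at 37 °C and pH 3.0, with porcine pepsin at 3% of protein mass. We will then add 1 M NaOH gradually until the pH reaches 8.0, and assay the digest unheated and unfractionated.

Concentrations will be corrected for the added volume. A run will count only if the isolate grows in a blank containing matching enzyme and salt. We will report each supplier's median MIC and range, with intact lactoferrin as the reference. Any candidate previously excluded after a heat stop will be remade and screened again.

Because broth potency does not establish performance in meat, the pH-stopped preparations with the lowest affordable MICs will proceed to a sausage trial.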